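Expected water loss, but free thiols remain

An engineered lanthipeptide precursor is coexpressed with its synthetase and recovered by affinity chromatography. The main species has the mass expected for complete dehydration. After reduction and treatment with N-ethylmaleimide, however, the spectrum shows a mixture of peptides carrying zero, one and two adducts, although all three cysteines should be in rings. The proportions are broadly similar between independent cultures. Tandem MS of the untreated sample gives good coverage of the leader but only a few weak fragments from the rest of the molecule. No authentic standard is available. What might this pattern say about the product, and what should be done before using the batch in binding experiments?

The product is most likely fully dehydrated but incompletely cyclized. Ring closure is mass neutral, so one peak can contain molecules with three, two or one rings, giving zero, one or two NEM adducts. The reproducibility suggests a limitation of the sequence or expression system. Sparse core fragmentation fits the presence of rings, but establishes neither their number nor their connectivity, and even the zero-adduct species could include wrongly connected isomers.

I would hold off on binding experiments and work in this order:

1. Validate the labelling. Reduce with 1 to 2 mM TCEP, then use 10 mM NEM at pH 6.5 to 7 for 30 minutes at room temperature. Avoid DTT, which consumes NEM and can add to dehydro residues. Unmodified precursor should gain three adducts of 125 Da, while a known cyclized peptide should gain none. Extra adducts suggest amine labelling, which you can cross-check with iodoacetamide.

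2. Locate the open rings. Remove the leader and fragment each labelled species separately. Adducts concentrated on particular cysteines identify the difficult rings, and Cys-to-Ala variants can help with ambiguous assignments.

3. Push cyclization further. Try longer expression at 18 °C with a higher ratio of synthetase to precursor, or treat the reduced, leader-bearing peptide with purified enzyme. If one ring stays open, revisit the substitutions near it. Avoid forcing closure with base, which can change the stereochemistry or connectivity.

4. Purify the closed form. Use a shallow reversed-phase gradient and retest the fractions with NEM. If the forms coelute, remove the open ones on thiol-reactive resin after reduction and desalting.

5. Establish the structure. Without a standard, NMR is the strongest evidence for connectivity, and chiral analysis of the hydrolysate addresses stereochemistry.

The present batch would do for a preliminary yes-or-no screen, but not for an affinity measurement. The binding species could be a minor component, and free thiols or unreacted dehydro residues could attach covalently to the target.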